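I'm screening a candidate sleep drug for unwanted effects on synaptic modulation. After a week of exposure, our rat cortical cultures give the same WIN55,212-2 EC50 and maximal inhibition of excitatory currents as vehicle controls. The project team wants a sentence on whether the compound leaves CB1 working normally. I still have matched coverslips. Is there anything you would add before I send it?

Run 2-AG (0.1–10 µM) and THC (0.01–1 µM) curves on those coverslips first, stimulating at 0.1 Hz. Compare each drug's EC50 and maximal inhibition between groups. WIN activates CB1 so effectively that its curve can conceal a nearly complete loss of natural signaling, probably through spare receptors. The endogenous ligand and a partial agonist reveal such losses earlier. If both weaken, tell the team that CB1 function is impaired. Not every lab sees this split, so check it against WIN in the same batch before writing your sentence.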